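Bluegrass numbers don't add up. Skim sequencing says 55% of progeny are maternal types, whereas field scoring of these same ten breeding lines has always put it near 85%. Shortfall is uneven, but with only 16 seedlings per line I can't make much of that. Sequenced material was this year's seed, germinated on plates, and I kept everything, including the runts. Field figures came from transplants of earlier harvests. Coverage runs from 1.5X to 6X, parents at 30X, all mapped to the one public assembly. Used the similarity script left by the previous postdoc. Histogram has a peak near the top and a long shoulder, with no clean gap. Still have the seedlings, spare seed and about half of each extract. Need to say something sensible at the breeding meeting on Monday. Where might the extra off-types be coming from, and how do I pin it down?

I'd suspect the scoring first. At 1.5X to 6X, heterozygous sites often look homozygous, pushing true clones into that shoulder. Before Monday, plot similarity against depth by line, then run parental reads downsampled to those depths through the script. If parents fail against themselves, rescore using read support for alleles the mother lacks, with depth-matched cutoffs.

Some excess is probably real, because transplanting loses weak aberrants and field scoring misses lookalikes. Check whether runts are overrepresented among off-types at similar depth. A seed year effect comes last, testable with older seed if available.

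To confirm, resequence about twenty extracts spanning the histogram at 15 to 20X and run flow cytometry on those seedlings. Add two skim libraries per mother, prepared and sequenced like her progeny. Some genotypes may mismatch their own DNA enough to mimic outcrossing, which downsampling can miss. If her replicates score low, give that line its own cutoff.

On Monday, call 55% provisional, explain that the methods sampled different populations, and advise against reranking lines yet.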